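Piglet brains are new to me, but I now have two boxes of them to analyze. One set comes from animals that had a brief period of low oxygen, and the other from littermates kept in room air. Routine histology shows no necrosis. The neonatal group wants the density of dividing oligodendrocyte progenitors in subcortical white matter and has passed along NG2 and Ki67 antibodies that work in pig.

Those two antibodies will not settle identity, so my first purchase is an Iba1 antibody that works in pig. It is tempting to trust any bushy NG2+ cell clear of a vessel when the histology is so clean. Yet microglia can divide with their arbors intact and stain for NG2 in unlesioned brain. They also need not contribute equally to both groups: a week after 10 Gy, young adult rats have something like an eightfold excess of dividing microglia. I have no equivalent figure for hypoxic piglets and must look for myself.

I will put all three labels on the same sections and step through every Ki67+ nucleus at about 0.5 µm on the confocal. A process brushing past does not count, since the label has to enclose that nucleus. Iba1+ cells get recorded as microglia or macrophages first. Only the nonvascular NG2+ cells left over qualify as presumptive progenitors.

Since the species is unfamiliar, I will also stain neighboring sections for NG2, Iba1 and PDGFRα. Nearly all NG2+/Iba1− cells should show PDGFRα before I send out densities.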